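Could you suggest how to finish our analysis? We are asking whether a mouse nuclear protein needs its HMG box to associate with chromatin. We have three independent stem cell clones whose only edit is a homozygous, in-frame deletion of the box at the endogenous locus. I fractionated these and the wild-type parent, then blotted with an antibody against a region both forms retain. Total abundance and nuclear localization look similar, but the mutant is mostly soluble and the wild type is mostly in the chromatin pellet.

You can quantify these blots as they stand. Deletion comparisons can mislead when the proteins carry a tag, which may obstruct a backup binding surface and so harm only the shortened form. Your cells carry no edit beyond the deletion, and you detect the endogenous protein by antibody. There is no tag to interfere and no reason to build fusions.

1. Confirm that the bands lie within the linear detection range, that histone H3 is in the pellet, and that a soluble marker is in the supernatant.
2. Correct each signal for the proportion of that fraction loaded.
3. Calculate the bound share as pellet/(pellet + soluble).
4. Compare each clone with the parent across independent fractionations, and show the spread.

If the mutant's share falls to background, report that the box is required for chromatin association under your extraction conditions. If some remains, report that it contributes. Fractionation does not distinguish direct DNA contact from recruitment through partners or dimerization, so word the conclusion in terms of chromatin association.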